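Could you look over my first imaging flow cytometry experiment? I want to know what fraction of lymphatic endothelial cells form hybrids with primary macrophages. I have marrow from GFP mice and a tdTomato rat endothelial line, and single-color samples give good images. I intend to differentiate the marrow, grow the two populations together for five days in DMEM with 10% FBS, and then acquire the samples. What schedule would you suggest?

Make one major change, which is to remove the FBS the morning after you combine the cells. Continuous serum will probably leave you near background, whereas without it roughly a tenth of the endothelial population may become double-positive.

1. Because fresh marrow fuses poorly, give it CSF-1 for three days, then CSF-1 plus IL-4 for three more, each at 10 ng/mL.
2. Plate it 1:1 with the endothelial cells in 10% FBS overnight, ensuring contact.
3. Wash three times in calcium- and magnesium-free DPBS. Change to low-glucose DMEM with 10 mg/mL low-endotoxin, fatty-acid-free BSA, omitting serum and endothelial growth factors. Reserve some wells in 10% FBS for comparison.
4. Harvest parallel wells daily for five days. Among live singlets, divide the double-positive count by the total tdTomato-positive count and multiply by 100.

Engulfment of dying endothelial cells can inflate that figure, so use your images to require evenly shared fluorescence and at least two intact nuclei. Also starve each population separately, check its viability, and combine the two just before acquisition to establish background.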